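A plant breeder would naturally assume that an eggplant line whose anthers give only unorganised callus on standard medium cannot make embryos. Yet some such lines make them on a dilute, low-sugar medium with a different hormone. Nobody knows which ingredient is responsible.

Modellers meet something similar when they reduce all electrical charges by one conventional factor. Magnesium binding comes out reasonably, but calcium binding can be too weak, probably because calcium holds on to more charge. These cases share a pattern: part of the apparent difference between candidates comes from how well the default suits each.

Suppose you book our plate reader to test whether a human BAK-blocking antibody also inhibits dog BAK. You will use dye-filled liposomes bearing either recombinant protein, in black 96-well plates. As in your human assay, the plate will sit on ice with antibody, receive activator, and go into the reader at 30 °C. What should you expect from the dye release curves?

Whenever an untested candidate gets an established one's settings, its score may fall short of its ability. Dog BAK stands where the new plant line or calcium stood, and the chilled plate is your default. Expect inhibition in the human wells, but possibly little in the dog wells even if the antibody can block that protein.

The analogies cannot identify which setting to change. We suspect temperature because the antibody 14G6 binds mouse BAK slowly, possibly owing to an obstructing loop, and needs warmth to inhibit it efficiently. Your system may differ, but escaped dye cannot be recalled by late binding.

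We recommend a second plate, pre-incubated at 30 °C before activator is added. Start with 0.1 mg/mL antibody for 30 minutes for both species. Include activator-free wells, with and without antibody, to detect leakage, and check binding by native gel shift. If inhibition is partial, extend the incubation until binding plateaus, then raise the concentration. Judge dog reactivity only after seeing the warm plate.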